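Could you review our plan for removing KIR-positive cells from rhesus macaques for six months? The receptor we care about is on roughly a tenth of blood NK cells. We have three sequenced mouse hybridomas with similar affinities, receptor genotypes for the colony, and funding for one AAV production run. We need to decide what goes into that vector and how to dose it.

Choose the clone nearest its own germline and leave its variable domains alone. The frequent rejection of vectored HIV antibodies makes framework grafting and immunosuppression look necessary, but their extreme somatic mutation makes them a poor guide. You would risk losing affinity and perturbing your NK cells, when a plain chimera can deplete for many months.

1. Attach rhesus constant regions, using IgG1-LS with a C-terminal heavy-chain tag.
2. Use a CMV enhancer/chicken beta-actin promoter, furin-P2A between chains, and three miR-142 target sites in the 3′ UTR.
3. Pick the best-expressing combination of native and codon-optimized chains, then recheck binding.
4. Enroll AAV9-seronegative animals whose target allotypes all bind.
5. Give AAV9 at 3 × 10^12 genome copies/kg across six intramuscular sites, without immunosuppressants.
6. Follow serum antibody, anti-drug antibodies and target counts, including KIR-positive T cells. Stain for the tag to reveal coated survivors.

Experience with this design is narrow, so dose a few animals first. Escalate if rising anti-drug antibodies coincide with collapsing serum levels and cell recovery.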